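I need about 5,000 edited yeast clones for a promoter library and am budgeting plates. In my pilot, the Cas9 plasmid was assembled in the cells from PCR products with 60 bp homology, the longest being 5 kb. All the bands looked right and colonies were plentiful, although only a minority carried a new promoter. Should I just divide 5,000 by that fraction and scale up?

That fraction may be improvable. Long products can lack their overlaps without visibly shifting on a gel, leaving transformants that grow without Cas9. Try amplifying each cleaned, diluted product with 20-base primers at its very ends, since tailed primers would mask the loss. Include a blank. If an assembled plasmid amplifies but your product does not, remake it with a different polymerase, even at some cost in accuracy, and test again. Support for this fix is limited, so repeat your pilot and divide 5,000 by the new edited fraction.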